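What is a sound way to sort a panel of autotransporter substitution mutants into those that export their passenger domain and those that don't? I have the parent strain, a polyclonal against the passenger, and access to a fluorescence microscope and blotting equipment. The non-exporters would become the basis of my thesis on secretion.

Most people would stain fixed cells and pick the dark mutants with normal Western bands. That can select perfectly good exporters. In Shigella flexneri, IcsA with serine in place of either paired cysteine gets out, yet there is a polyclonal that misses it on fixed, intact cells while blotting it normally. How widely this occurs is unsettled, so retest your dark candidates.

Put intact mutant and parent cells in PBS at 10^9/mL and 37°C, plus or minus 20 µg/mL proteinase K. Add an equal volume of SDS sample buffer, heat without delay at 100°C for 15 minutes, and blot. Adjust digestion until the parent loses its passenger and both strains retain a protease-sensitive periplasmic protein.

Back this up by blotting filtered, precipitated supernatant, if your passenger is normally shed. Otherwise, add triple FLAG near its C terminus and co-stain fixed, unpermeabilized cells with anti-FLAG and serum (1:100 each).

Digestion on intact cells plus either confirmation means export. Build your thesis only on mutants that resist until permeabilized and show no export by shedding or tag.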